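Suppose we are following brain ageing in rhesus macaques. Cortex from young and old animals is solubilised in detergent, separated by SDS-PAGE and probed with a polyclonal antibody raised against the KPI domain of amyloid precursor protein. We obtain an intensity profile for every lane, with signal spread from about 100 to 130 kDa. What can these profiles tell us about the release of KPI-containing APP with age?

Start from what binds the antibody. Any protein bearing a recognisable KPI domain can contribute, so after background subtraction:

Total = A + B + F + X.

A and B are signals from KPI-containing sAPPα and sAPPβ, F is full-length APP, and X is additional material near 100 kDa. In human cortex, X reacts with neither cleavage-specific antibody and may be immature APP or APLP2. That evidence is slender, so macaque tissue needs its own check.

Electrophoresis can remove X. Using a 7.5% gel and antibodies validated for macaque, overlay anti-KPI with anti-sAPPα and run anti-sAPPβ alongside. Select the KPI band matching the upper sAPPα band, integrate down to the trough above X, and normalise for loading. This leaves:

Upper = A + B + F.

Electrophoresis cannot reliably remove F, because cleavage subtracts only 5–10 kDa and glycosylation blurs that gap. Upper therefore measures pooled APP-KPI, and it could rise with age while A and B stayed constant. To follow the released forms, quantify each cleavage-specific antibody's upper band.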